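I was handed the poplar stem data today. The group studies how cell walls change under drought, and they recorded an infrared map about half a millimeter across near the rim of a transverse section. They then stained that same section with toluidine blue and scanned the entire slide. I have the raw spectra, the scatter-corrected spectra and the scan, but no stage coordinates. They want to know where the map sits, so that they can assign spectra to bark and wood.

I could cluster both images and maximize mutual information (MI), but much of this scan is bare slide. MI ignores what labels mean, so a bark cluster lying on glass counts as agreement. Pure glass scores zero, yet a window straddling the wrong edge can beat the true position. A separate background class won't cure that. I need restricted mutual information (RMI), which charges for pairing tissue with background and lets tissue clusters pair freely.

First I'll label background 0 in both images. For the map, I'll threshold integrated absorbance in the raw spectra, since scatter correction makes empty pixels look absorbing. For the scan, I'll estimate the glass color, subtract it in optical density space and mark near-white pixels.

Next I'll match pixel sizes and run k-means on the foreground, starting with eight spectral and ten stain clusters.

At every position I'll tabulate joint label frequencies and compute MI, background included. With b as the fraction of pixels empty in both images and m as the fraction empty in exactly one, I'll maximize

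RMI = MI + m·log(1−α) + b·log(1 + αm/b).

I'll use base 2 throughout, drop the last term when b = 0, and begin at α = 0.25. That costs at most about 0.42m bits, so a few mislabeled pixels won't sink the right answer.

If including rotation makes this too slow, I'll score a coarse grid of transformations and keep halving the spacing around the best ones, leaving the images unchanged. Registering the map against itself gives the peak width that sets each starting spacing.

Finally, I'll check that internal structures overlap, that m is small, and that the location holds for α from 0.2 to 0.4 and for other cluster counts. Experience with this score comes from colon, lung and bladder, so for wood I'll inspect the overlay vessel by vessel.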